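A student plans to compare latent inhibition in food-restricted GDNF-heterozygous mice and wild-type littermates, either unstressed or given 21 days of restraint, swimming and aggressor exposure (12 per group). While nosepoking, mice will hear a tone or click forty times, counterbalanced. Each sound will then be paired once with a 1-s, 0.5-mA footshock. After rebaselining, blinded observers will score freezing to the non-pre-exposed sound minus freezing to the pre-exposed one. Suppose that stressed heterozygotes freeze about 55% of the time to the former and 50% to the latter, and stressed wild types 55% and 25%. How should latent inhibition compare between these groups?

Let's start with what the observers see, which is immobility, whatever its cause. Latent inhibition appears as less immobility to the pre-exposed sound. If it were absent, we would expect both sounds to give about the same freezing.

Could stressed heterozygotes simply react more strongly to the shock? That should raise freezing to both sounds, yet both genotypes freeze 55% to the non-pre-exposed one. To hide a 30-point gap, extra fear would have to push both responses against a ceiling, and 55% leaves considerable room. We therefore have little reason to blame shock sensitivity.

We could also get similar scores if the mutants froze regardless of which sound was playing. Background freezing would need to approach 50%, which is unlikely once nosepoking has recovered during rebaselining. Generalization between sounds could narrow the gap, but it would have to be almost complete between a tone and a click, and nothing here suggests that.

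So we get 55 minus 50, or 5 points, for stressed heterozygotes, against 55 minus 25, or 30 points, for stressed wild types. Latent inhibition is markedly reduced, and nearly absent, in the stressed heterozygotes. The unstressed groups will tell us whether that deficit requires stress or comes with the genotype alone.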